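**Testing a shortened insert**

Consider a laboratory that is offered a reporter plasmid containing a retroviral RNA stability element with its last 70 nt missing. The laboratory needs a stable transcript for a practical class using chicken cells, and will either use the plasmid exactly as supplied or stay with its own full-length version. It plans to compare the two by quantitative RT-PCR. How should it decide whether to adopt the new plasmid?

Low activity in a truncated element needs care when it is used to locate a boundary or to declare the missing RNA necessary. One retroviral stability element is known to lose activity through several 3' cuts and recover when a whole flanking hairpin is removed. Mapping therefore calls for cuts that go beyond the failures.

Here, however, the plasmid will be used as supplied or not at all. The only question is whether this construct protects this transcript, and no deeper deletion could change the answer. A direct comparison is sufficient.

Transfect the offered plasmid, the full-length version and a matching no-element control in independent replicates. Include a cotransfected reference, remove plasmid DNA from the RNA preparations, and run controls without reverse transcriptase. Normalize each reporter to the reference, then express it as a fraction of the full-length value.

Provided the two controls separate clearly, take the result at face value. Adopt the offered plasmid if its RNA stays near the full-length level, and keep the existing one if it is reproducibly low.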